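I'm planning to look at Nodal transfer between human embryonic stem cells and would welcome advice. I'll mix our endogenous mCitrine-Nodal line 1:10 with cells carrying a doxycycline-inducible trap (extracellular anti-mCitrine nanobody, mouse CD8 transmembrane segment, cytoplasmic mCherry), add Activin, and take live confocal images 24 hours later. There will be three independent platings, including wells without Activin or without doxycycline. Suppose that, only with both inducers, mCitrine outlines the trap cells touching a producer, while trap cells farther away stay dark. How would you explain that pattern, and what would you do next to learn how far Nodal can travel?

Activin-induced producers are secreting Nodal, and the first trap cells it meets are capturing it. Could fluorescence inside a producer merely look like transfer? That might brighten the shared border, but it would neither outline the neighbour nor require doxycycline. The nanobody also faces outward, so it can only collect mCitrine that has left the producer.

Because capture stops Nodal moving, measuring its free range calls for a gap between source and trap. Next, mix sparse producers and sparse trap cells among unlabelled cells, and plot trap fluorescence against distance to the nearest producer. Signal confined to touching pairs would indicate a range of about one cell, while capture across intervening cells would show how much farther it travels.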